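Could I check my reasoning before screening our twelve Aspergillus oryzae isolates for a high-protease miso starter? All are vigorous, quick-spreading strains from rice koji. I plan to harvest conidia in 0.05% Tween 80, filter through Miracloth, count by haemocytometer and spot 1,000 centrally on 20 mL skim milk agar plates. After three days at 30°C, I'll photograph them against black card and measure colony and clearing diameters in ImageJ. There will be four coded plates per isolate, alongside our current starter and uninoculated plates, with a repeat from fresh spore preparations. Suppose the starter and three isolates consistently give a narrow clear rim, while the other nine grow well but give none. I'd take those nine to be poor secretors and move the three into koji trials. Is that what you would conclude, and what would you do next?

Before reading a missing rim as missing enzyme, I want to consider what else shapes these plates. Tween 80 can be split by fungal lipases into fatty acids that precipitate with calcium, but the trace in one spot could hardly cloud a whole colony's margin. Miracloth and counting should give comparable inocula, and good growth argues against dead spores. Acid production can change casein opacity, and milk nutrients can affect protease expression, so the plate is already an imperfect guide to koji.

What troubles me more is the mycelium itself, which both produces the enzyme and covers the evidence. A rim appears only when clearing advances beyond the colony edge. Proteases diffuse slowly through agar, roughly a few millimetres in a day, while a vigorous A. oryzae colony can advance that far or farther. A strong secretor could therefore keep overgrowing its own cleared zone. Against black card, pale mycelium over transparent agar would still look opaque and score as no clearing.

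Your supposed result fits that explanation. All the isolates spread quickly, and even your working starter produces only a narrow rim, so the positive control barely clears the detection limit. Slightly faster spread could erase that rim with no fall in secretion, and the three positives might simply be slightly slower growers. Fresh spores would reproduce the same pattern, while a ratio of clearing to colony diameter cannot recover a boundary hidden under the colony.

I would conclude that the three probably secrete protease and that the nine remain unclassified. I am fairly confident that dropping them risks losing your best strain, although some may truly be poor. My one change is to take all twelve and the starter into small rice koji cultures, then choose by protease activity in extracts per gram of dry koji, using a casein assay at a pH relevant to miso. That separates enzyme output from spreading speed and measures it on the material you will actually use.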